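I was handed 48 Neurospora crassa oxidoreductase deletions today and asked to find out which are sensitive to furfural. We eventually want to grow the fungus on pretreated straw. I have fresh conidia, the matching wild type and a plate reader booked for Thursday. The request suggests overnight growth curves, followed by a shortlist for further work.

A shortlist drawn from Thursday's curves could omit real hits. A deletion can look normal in liquid while extending poorly on furfural agar, so all 48 must go on agar before I discard any. The evidence is narrow and the cause unknown, but running both formats will show whether they disagree here.

I will first calibrate wild type in each format at 0, 15, 30 and 60 mM. I need a moderate and a strong dose, since a defect may show at only one. Carbon source affects tolerance, so I will use sucrose throughout and recheck hits on our straw substrate.

For agar, I will spot equal inocula with and without furfural, using three independent replicates and concurrent wild type. I will measure radii over several days. Even wild type can stall for nearly two days at 60 mM, so I must wait for recovery, record the delay, and fit extension only after growth starts.

My score is S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). Values below one indicate sensitivity beyond any general growth defect.

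Meanwhile, I will read microplates containing two million conidia per milliliter every 15 minutes for about 20 hours, subtracting matched blanks and starting absorbance. Lag delay is treated minus untreated time to detectable growth. Inhibition is 1 − treated/untreated endpoint absorbance. Either can change alone, and area under the curve would blend them.

Wild-type variation will set my cutoffs. A strain stays if it is reproducibly sensitive on any measure in either format, and goes only if both show nothing.

Finally, I will complement each hit in the format that exposed it, count germinated conidia at four and six hours to identify early effects, and test whether constitutive expression improves tolerance.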